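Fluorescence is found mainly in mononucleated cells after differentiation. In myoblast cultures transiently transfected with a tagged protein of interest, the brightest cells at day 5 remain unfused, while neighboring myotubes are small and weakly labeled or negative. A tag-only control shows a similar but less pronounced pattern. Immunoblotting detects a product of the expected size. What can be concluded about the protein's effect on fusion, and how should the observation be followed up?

No specific effect on fusion can be concluded yet. The tag-only pattern points to transfection bias: heavily transfected cells fuse poorly, and fusion dilutes the label. The stronger pattern could reflect overexpression toxicity, faster turnover in myotubes or true inhibition. The blot confirms only that the product is made.

- First, repeat with less DNA and matched confluence, including untransfected cells. Stain for myogenin, myosin heavy chain and nuclei, comparing constructs at similar brightness. Cell loss suggests toxicity, absent myogenin suggests impaired differentiation, and excess myosin-positive single cells suggest a fusion defect.
- If cells were transfected in suspension, that can itself impair fusion, at least in C2C12s with GenJet. Transfect attached, roughly 95% confluent myoblasts, differentiate about 3.5 hours later, and check whether the tag-only control recovers.
- If the difference persists, use stable inducible pools, inducing before or after fusion, and score the fusion index across whole cultures. Late induction shows whether myotubes can accumulate the protein.

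Confirm any effect with untagged protein and test knockdown.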